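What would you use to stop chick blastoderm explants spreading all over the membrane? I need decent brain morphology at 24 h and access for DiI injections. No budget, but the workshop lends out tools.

I'd borrow a fine soldering iron, set it to about 250°C and burn small spots in the membrane all round the explant. This fences it in while leaving it open to a needle. Clear away yolk and saline first, and keep the ring complete and close, since the edge spreads into any room you leave. Practise on spares to avoid scorching tissue or puncturing the membrane. If you've removed the node and streak, also push the cut edges together, or the halves can fold back into the gap and invert the brain.

Alternatively, grow them directly on agar-albumen, where the edges get little grip, so explants stay compact and can form recognisable brain vesicles. Mix equal volumes of thin albumen and melted 0.6% agar in saline, both at about 49°C, and pour 2.5 ml per 35 mm dish. Trim off most of the area opaca, lay the explant dorsal side up for neural injections, and remove nearly all the fluid so it lies flat. Label it once settled, then incubate at 38°C in a humid box.

On the membrane, you can also remove the outer rim of the area opaca, which does the pulling, but spreading can resume. A smooth ring cut from plastic tubing is another possible fence, though cells may creep underneath.

Run four or five explants each way beside unconfined controls, and choose on brain shape at 24 hours. Curling into a ball usually means too much fluid or too little surrounding tissue.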